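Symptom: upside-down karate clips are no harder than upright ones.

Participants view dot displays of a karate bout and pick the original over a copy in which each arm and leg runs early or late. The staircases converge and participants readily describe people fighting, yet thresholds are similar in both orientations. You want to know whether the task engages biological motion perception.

The likely cause is that each limb keeps its internal timing. Such copies probably still look human, and equal thresholds are expected even when participants perceive biological motion.

To fix this, desynchronize each limb's three joints. Sample three time shifts from −kS/2 to +kS/2, with S the clip length and k the staircase level. Apply that one set within every limb, randomly permuting which joint gets which shift.

Remeasure, expecting upright thresholds around half the inverted ones. Few displays have been tested, so verify against whole-limb shifts using the same values.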